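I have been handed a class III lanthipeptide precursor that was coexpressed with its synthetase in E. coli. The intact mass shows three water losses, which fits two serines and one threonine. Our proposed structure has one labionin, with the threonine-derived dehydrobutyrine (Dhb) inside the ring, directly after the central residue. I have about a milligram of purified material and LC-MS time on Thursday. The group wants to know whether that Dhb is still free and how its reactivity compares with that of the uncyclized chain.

The usual approach is to add β-mercaptoethanol (βME), assume that the quaternary carbon shields Dhb, and assign any adduct to leftover dehydroalanine. That could make me reject a correct structure. Labionin can strongly activate this neighboring Dhb, probably by distorting it, while linear Dhb is a poor Michael acceptor.

I need a linear control with alanines replacing the ring-forming serines and cysteine, and I must confirm its dehydration. I will verify cyclization separately through absent iodoacetamide labeling and suppressed ring fragmentation, then identify labionin by hydrolysis, derivatization and LC-MS. Any histidine that could add to Dhb needs replacing, since that reaction leaves the mass unchanged.

Then I will incubate each peptide at 10 µM with 10 mM βME in 20 mM Tris, pH 8.0, at 37 °C, measuring +78.01 Da at one and five hours. Conversion is adduct/(adduct + unreacted). The cyclized form could exceed 70% while the control stays untouched. That expectation rests on one scaffold, so my own pair must settle the ranking.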